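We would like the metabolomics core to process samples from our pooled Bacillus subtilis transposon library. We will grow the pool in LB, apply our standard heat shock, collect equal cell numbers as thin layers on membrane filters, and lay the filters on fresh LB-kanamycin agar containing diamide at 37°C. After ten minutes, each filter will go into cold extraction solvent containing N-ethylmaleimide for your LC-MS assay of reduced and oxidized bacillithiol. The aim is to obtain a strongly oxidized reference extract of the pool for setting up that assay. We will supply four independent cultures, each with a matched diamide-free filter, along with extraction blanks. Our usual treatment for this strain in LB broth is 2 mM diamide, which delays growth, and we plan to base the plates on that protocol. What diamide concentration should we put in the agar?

Diamide is consumed as it oxidizes thiols, so my first concern is whether cells on a filter receive as much as they would in shaken broth. In ten minutes, a small molecule diffuses through roughly half a millimeter to a millimeter of agar. At 2 mM, that puts on the order of a hundred nanomoles within reach of each square centimeter of filter. Even a billion cells contain only a few nanomoles of bacillithiol, and some tens of nanomoles of thiol once proteins are counted. They will keep regenerating thiols using NADPH, but for a thin layer I expect the supply to be adequate. A thick cell paste would worry me more.

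I also wonder whether a dose chosen to delay growth is enough to give strong oxidation. The delay largely reflects the time cells spend reducing diamide and repairing their thiols, and ten minutes should fall early in that period. Your heat shock could induce some thiol repair enzymes and soften the response, but I doubt it would let the cells outpace a continuing millimolar supply. Some bacillithiol will end up attached to proteins, so the disulfide gained may not equal the reduced form lost. That is acceptable for a reference extract, which needs a clear shift without complete conversion.

Differences among mutants matter little, since ten minutes allows essentially no selection and the extract averages over the pool. Kanamycin is present in both conditions and should be tolerated by a library carrying that marker. N-ethylmaleimide will trap the remaining reduced bacillithiol, limiting further oxidation by air or diamide carried over on the filter, and your matched filters will show the background from handling. I see no reason in any of this to raise the dose or run a titration first.

I would go ahead with 2 mM diamide, and I am fairly confident it will give you a strongly oxidized extract. Add it once the agar has cooled to about 50°C and use the plates that day, so that heat and storage do not erode the dose.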